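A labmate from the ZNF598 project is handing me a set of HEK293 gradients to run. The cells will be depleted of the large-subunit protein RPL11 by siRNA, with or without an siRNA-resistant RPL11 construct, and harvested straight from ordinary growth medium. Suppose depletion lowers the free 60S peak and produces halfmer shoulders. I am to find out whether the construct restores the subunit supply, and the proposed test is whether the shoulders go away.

Is it safe to expect the shoulders to disappear? That expectation misleads when human cells are treated with anisomycin and halfmers are used to judge ZNF598 activity. There, halfmers can persist without ZNF598, and I would need to compare polysome, 60S and 80S changes against a knockout.

These cells come straight from growth medium, though. No drug is inducing collisions, and my question concerns the supply of large subunits. When 60S is scarce, a 40S can sit on an mRNA waiting for a partner. Halfmers are valid evidence of those unpaired subunits, so the proposed test measures what I need.

1. I'll set up control siRNA with empty vector, RPL11 siRNA with empty vector, and RPL11 siRNA with the resistant construct. I'll prepare three independent sets and harvest at similar density.
2. I'll check depletion and construct expression, so that a poor transfection doesn't pass for a failed rescue.
3. I'll lyse everything in the same cold buffer and load equal amounts of A260 material onto 10–50% sucrose with 150 mM KCl, 5 mM MgCl₂ and 100 µg/ml cycloheximide.
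4. I'll spin at 4°C for 3 hours at 36,000 rpm in the SW-41Ti and record the absorbance profiles.
5. I'll measure the shoulders on the heavy side of the 80S and first polysome peaks, each relative to its parent peak, using the same baseline and boundaries throughout.
6. I'll calculate the free 60S to 40S ratio as a companion measure of subunit balance.

Comparing depleted cells with controls gives me the size of the defect, and the construct sample shows how much is corrected. Nothing here calls for an anisomycin time course or a ZNF598 knockout.

I'll go ahead as proposed. If the shoulders shrink toward control levels and the 60S to 40S ratio recovers, I'll conclude that the construct restores the subunit supply.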